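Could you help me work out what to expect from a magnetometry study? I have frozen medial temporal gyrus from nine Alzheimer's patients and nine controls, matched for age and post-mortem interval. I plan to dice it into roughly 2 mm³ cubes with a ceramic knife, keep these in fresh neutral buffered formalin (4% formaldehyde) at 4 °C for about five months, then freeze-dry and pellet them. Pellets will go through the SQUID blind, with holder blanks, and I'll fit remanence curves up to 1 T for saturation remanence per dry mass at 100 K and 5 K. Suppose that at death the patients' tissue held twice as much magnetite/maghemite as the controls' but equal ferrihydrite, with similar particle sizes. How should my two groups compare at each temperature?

Remanence comes only from particles whose moments stay blocked after the field is removed. At 100 K, ferritin's ferrihydrite cores are superparamagnetic, so you mainly see magnetite/maghemite. At 5 K, those cores block too. Although weakly magnetic, ferrihydrite is roughly a thousand or more times as abundant and should dominate. Haem and dissolved iron carry essentially no remanence.

Five months in formalin could leach or alter the minerals. However, dissolution is favoured by acidity, and your fixative is fresh, buffered and cold. Losing loosely bound iron would hardly affect this readout, and even complete oxidation of magnetite to maghemite lowers saturation magnetisation by only about a fifth. With similar particle sizes, both groups should lose similar fractions, preserving their ratio. Erasing the difference would require patients to retain only half the fraction that controls do, which is unlikely.

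Background matters because the 100 K signal is tiny, and even magnetite-free tissue could show remanence from dust. Contamination equal to the control signal would reduce a twofold ratio to 1.5. Your ceramic knife avoids the main source and holder blanks cover another, so clean handling should keep this modest.

Expect the patients to show about twice the controls' remanence per dry mass at 100 K, with similarly shaped curves approaching saturation around 0.3 T. At 5 K, both groups should give much larger, nearly equal signals, with the extra magnetite adding perhaps a few percent in patients. Ferrihydrite may not fully saturate at 1 T, but that affects both groups alike.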